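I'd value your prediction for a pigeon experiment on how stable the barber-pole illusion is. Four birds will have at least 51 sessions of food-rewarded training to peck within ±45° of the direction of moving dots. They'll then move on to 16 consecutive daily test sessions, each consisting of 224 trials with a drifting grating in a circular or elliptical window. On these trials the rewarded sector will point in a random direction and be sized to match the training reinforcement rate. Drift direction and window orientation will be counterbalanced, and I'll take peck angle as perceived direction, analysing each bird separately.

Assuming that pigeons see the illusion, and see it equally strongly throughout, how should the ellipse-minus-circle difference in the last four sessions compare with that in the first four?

Let's separate what the bird sees from its reason for telling us. In training, pecking along the motion earns food. In testing, the rewarded sector points somewhere random, so every peck angle has the same chance of paying. Matching the reinforcement rate keeps the bird working, but gives it no advantage for reporting direction.

Would the trained habit survive anyway? After 51 or more sessions, we could expect it to withstand occasional probes mixed among normally rewarded dot trials. Here, though, we have 16 × 224, or 3,584, test trials with no maintenance trials described. By the start of the last four sessions, each bird has had 2,688 trials on which direction was irrelevant. Gratings also look different from dots, making the new arrangement easy to distinguish. Intermittent food may slow the change, but it also rewards whatever the bird happens to do, including pecking a convenient spot.

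Now we can ask whether subtracting the circle condition protects us. It removes a shared bias, but the illusion only appears on trials where motion controls the peck. Roughly, in a simple average of signed errors, a 20° illusion reported on 90% of trials gives 18°, while the same illusion reported on 30% gives 6°. Counterbalancing makes position habits average towards zero without restoring the lost signal. A circular mean resists uniform guessing better, but becomes unstable as directed responding disappears.

We should therefore expect a smaller, noisier ellipse-minus-circle difference in the last four sessions, possibly near zero in some birds, even with perception unchanged. Pecks on circular-window trials should also track drift direction less closely, which is our diagnostic. To measure stability, we should make gratings a small minority among dot trials rewarded for accuracy, retrain whenever accuracy drops, and check that circular-window tracking holds throughout.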